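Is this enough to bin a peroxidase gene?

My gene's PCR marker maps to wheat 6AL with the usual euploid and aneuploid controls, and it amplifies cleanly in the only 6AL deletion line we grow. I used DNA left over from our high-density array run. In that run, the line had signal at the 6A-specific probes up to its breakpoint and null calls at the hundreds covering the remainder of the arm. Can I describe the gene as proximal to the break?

That unbroken run of null calls out to the end of the arm is the deciding detail. It verifies the structure of the deletion in the very DNA you tested, so yes, call the gene proximal.

A single positive is risky when a stock has been characterized only by banding. Some supposedly terminal deletions, including 4AL-13, keep a small piece from near the tip, and genes on that piece look proximal. With an unverified stock, you would require the marker to be present in at least two lines with more distal breaks as well, and you would let the marker patterns establish their order.

Your array has already looked for such a piece. It would have produced a block of positive probes among the distal nulls. One distal control could easily miss it, but hundreds of probes spanning the region provide the coverage needed, and you have no reason to order more lines.

Report the gene as lying on 6AL between the centromere and this breakpoint, and cite the arm controls and array profile as support.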